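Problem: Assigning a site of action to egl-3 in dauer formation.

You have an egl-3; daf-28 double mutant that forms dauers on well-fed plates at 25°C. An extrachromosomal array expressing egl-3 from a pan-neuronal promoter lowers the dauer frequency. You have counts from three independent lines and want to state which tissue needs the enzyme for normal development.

Test rescue from several tissues, and remove egl-3 tissue by tissue before naming its site of action. A transgenic convertase can sometimes rescue from cells that do not detectably make its substrates, possibly because it is secreted. In insulin-dependent dauer formation, intestine may rescue as well as neurons or better, so your lines show only that neuronal expression can do the job.

1. Keep the daf-28 background. Convertase single mutants can look normal, probably because they lose both agonists and antagonists.
2. Map the enzyme and candidate insulins separately, using reporters that retain their genomic context.
3. Add lines for intestine, which normally expresses EGL-3, and muscle, which does not. Muscle tests action at a distance. Any of these tissues might rescue, so use non-transgenic siblings as negative controls.
4. Calculate fractional rescue as (M − T)/(M − B), where M, T and B are the dauer frequencies of double mutants, transgenic animals and daf-28 single mutants. Compare expression levels before ranking tissues.
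5. Check promoter specificity with a cell-bound protein. In a receptor mutant, the insulin receptor should rescue dauer formation from intestine but not from neurons or muscle.
6. Delete the candidate insulins to see whether distant rescue needs them. Blot tagged substrate from rescued animals beside enzyme-null and uncleavable controls. Run reducing and non-reducing gels, because a terminal tag on a reducing gel can miss a failed distal cut.
7. Remove the endogenous enzyme from neurons and intestine separately, and repeat rescue with single-copy insertions. Base your claim about normal requirement on this step.

Evidence for distant rescue is thin, and cleavage outside cells has only been inferred. Labs report mixed results for unknown reasons, and other phenotypes can be fully rescued from particular neurons while other sites fail. Steps 3 and 7 will show how yours behaves.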